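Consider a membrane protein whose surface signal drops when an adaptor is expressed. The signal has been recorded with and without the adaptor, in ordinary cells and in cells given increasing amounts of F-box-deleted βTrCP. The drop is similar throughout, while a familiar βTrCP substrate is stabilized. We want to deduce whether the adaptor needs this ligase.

Delete both βTrCP paralogs, for the following reason. If the baseline signal is B and the adaptor leaves a fraction f, then R = B/(Bf) = 1/f measures its activity. Eliminating an essential ligase sends f, and hence R, toward one. A dominant negative, however, may leave this target's route working at every tested dose while blocking the control's, so unchanged R excludes nothing. Next, restore each paralog alone and look for R to recover, since their contributions can differ (HIV-1 Vpu mainly uses βTrCP2). Finally, wild-type and ligase-binding-mutant adaptors should give equal R in the knockout, unless the mutation also disrupts other interactions.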